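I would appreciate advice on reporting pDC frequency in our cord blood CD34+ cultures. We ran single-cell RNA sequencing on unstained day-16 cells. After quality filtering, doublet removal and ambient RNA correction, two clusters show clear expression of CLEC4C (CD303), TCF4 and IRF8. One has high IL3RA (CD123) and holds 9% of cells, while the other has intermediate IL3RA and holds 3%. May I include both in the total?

Yes, include both, subject to your normal annotation checks. The occasion for distrusting a CD123-intermediate population in these cultures is when its CD303 positivity comes from antibody staining. Such cells can bind the reagent nonspecifically, probably through CD64, and it can take human IgG together with a commercial Fc blocker to suppress that signal.

Your cells were unstained, and you measured the CLEC4C transcript itself. Antibody and dye binding cannot have contributed, so a blocking comparison would tell you nothing about these data.

Proceed as you would for any cluster assignment. Review the wider marker profile to distinguish pDCs from related dendritic cells and precursors, and check that neither cluster merely reflects sequencing depth or batch. Then divide the cells assigned as pDCs by all cells passing quality control, separately for each donor. With both clusters included, your current figures give 12%.

Describe them as transcriptionally defined pDCs among recovered cells, and list the 9% and 3% components as well. Any claim about IFN-α production would need its own stimulation assay.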